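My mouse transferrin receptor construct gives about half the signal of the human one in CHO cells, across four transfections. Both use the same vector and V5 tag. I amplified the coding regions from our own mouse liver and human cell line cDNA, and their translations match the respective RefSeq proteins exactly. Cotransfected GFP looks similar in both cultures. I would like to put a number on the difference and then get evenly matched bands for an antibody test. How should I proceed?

You can treat this as an ordinary expression difference, measure it and adjust the loading.

A weak homologue calls for suspicion of the reference when the gene was synthesised from a record that nobody has independently confirmed. Rhesus lymphocryptovirus gH is an example: its original RefSeq entry has a likely assembly error around residue 614, which costs it a cysteine and much of its expression without interrupting the reading frame. Close similarity and identical vectors offer no assurance in that situation. Your inserts, though, came from your own cDNA. Their exact agreement with RefSeq is already independent confirmation at every residue, so there is nothing to resequence or rebuild.

1. Use lysates harvested at the same time after transfection in the same detergent buffer. Check a sample of each pellet to confirm comparable extraction.
2. Determine protein concentrations, then prepare four twofold dilutions of each lysate, starting from the same amount.
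3. Run each mouse and human pair together, with an empty-vector control. Record a total protein stain after transfer and detect both receptors with anti-V5.
4. Measure background-subtracted bands, keeping only unsaturated ones whose intensity is proportional to the load. Normalise each to its lane's total protein.
5. Calculate the mouse-to-human ratio within each transfection, and report the average and spread of the four ratios. Dilutions of one lysate are not separate replicates.
6. For the antibody test, divide the human load by that ratio to get the mouse load. If the ratio is 0.5, pair 10 micrograms of human-receptor lysate with 20 micrograms of mouse-receptor lysate.
7. Confirm the match on a parallel V5 blot, and state the unequal loads in the legend.

Describe the ratio as the relative accumulation of these constructs in CHO cells, since it does not measure receptor levels in mouse or human tissues.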